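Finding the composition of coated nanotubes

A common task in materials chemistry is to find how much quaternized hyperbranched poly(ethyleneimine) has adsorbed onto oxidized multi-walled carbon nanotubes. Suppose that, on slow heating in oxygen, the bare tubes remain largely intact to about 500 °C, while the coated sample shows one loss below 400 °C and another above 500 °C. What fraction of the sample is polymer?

It is tempting to assign the first step to polymer and the second to tubes. For this material, however, the first step is far larger than the bare tubes' loss and the polymer content found from nitrogen can jointly explain. At the extreme, over half the mass goes where nitrogen indicates about a fifth is polymer. The likely explanation is that some nanotube carbon burns with the coating. A thermobalance registers only total mass, so neither a stable blank nor a separate late step proves that the early loss is all polymer.

Loading is instead estimated by elemental analysis. Wash the product free of unbound polymer and dry it. Determine the nitrogen mass percentage, N, of the product, the starting tubes and the particular derivative applied, whose nitrogen content depends on its quaternization and counterions. Then:

Polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes)

Because its accuracy for these hybrids is not established, the result is called an estimate. Quote it as the loading, and present the oxidative curve as qualitative support.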